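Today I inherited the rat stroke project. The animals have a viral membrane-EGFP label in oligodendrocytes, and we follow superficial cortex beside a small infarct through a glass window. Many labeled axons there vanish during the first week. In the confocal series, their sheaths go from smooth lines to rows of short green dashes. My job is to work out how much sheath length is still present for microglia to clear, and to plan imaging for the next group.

Dashes like these can arise when an axonless sheath thins unevenly, leaving connections too faint for confocal detection. If I total only the dashes, I will probably undercount the myelin awaiting clearance. I'll run the next group on the two-photon microscope at 920 nm, tuned to show faint membrane, and trace through dim connections, deducting only shortened ends and blank stretches over about 1.5 µm. Our existing lengths are likely lower bounds. I don't know how large the effect is in rats, so I'll view affected and healthy sheaths on both instruments in one sitting.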